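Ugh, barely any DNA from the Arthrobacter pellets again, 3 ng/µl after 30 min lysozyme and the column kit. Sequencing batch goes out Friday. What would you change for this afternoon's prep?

I'd add bead beating. Incomplete lysis is the likeliest problem, since Arthrobacter often responds poorly to lysozyme alone.

1. Use about 1 to 2 billion cells, roughly 2 ml at OD600 1, preferably from a young culture. Much more can overwhelm the lysis and clog the column. Wash once in TE.
2. Resuspend in 180 µl of 20 mM Tris pH 8, 2 mM EDTA and 1.2% Triton X-100 with fresh lysozyme at 20 mg/ml. Give it 60 minutes at 37 °C, adding about 50 to 100 U of mutanolysin if you have it.
3. Beat with 0.1 mm beads for two 45 second bursts, with ice between, or vortex flat out for 10 minutes. Spin briefly to settle the foam.
4. Add the kit's proteinase K and lysis buffer and incubate for 30 minutes at 56 °C. Spin out the beads and debris before adding ethanol to the supernatant.
5. Check that the wash buffers have had their ethanol added, dry-spin the column, and elute in 35 to 50 µl of buffer warmed to 60 °C. Let it stand for five minutes, then pass the eluate through again and measure by Qubit.

If this is for long reads, skip the beads, extend the enzyme step to two hours and give the proteinase K a full hour.

Run one pellet without beads and an E. coli pellet alongside. If only the unbeaten Arthrobacter is poor, it was lysis. If the E. coli fails too, suspect the kit, and switch to a fresh one or phenol-chloroform extraction. Start fresh cultures today so you have another attempt in hand.

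Keep the old eluates and ask the facility for its minimum. If that 3 ng/µl is a Qubit reading, 50 µl is 150 ng, enough for many Illumina preps, and pooling and bead-concentrating each strain's eluates could get you into Friday's batch anyway.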